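Dear student,

Yeast assembly is meant to join overlapping PCR fragments into a plasmid. Sometimes a long fragment looks perfect on a gel yet joins poorly, probably because copies with incomplete ends run alongside complete ones and pass for them.

In brain extracts, an antibody can detect both secreted and full-length amyloid precursor protein at nearly the same height, making the secreted form seem too abundant. The chemistry differs, but each reading trusts location to establish identity. That brings me to your project.

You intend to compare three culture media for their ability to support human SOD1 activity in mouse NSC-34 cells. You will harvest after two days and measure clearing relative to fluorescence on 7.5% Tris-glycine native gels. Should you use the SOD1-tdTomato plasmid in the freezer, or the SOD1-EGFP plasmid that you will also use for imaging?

You would also be relying on location in a mixture of related molecules. Mouse SOD1 is your equivalent of the full-length protein, and the activity stain is your undiscriminating antibody. Host clearing would inflate the ratio most where fluorescence is lowest, so a medium that merely reduced expression could appear to be the best.

Take the tdTomato plasmid. On this gel, its product separates from mouse SOD1, while SOD1-EGFP runs too close for trustworthy densitometry. EGFP will still serve for your images and denaturing blots. Pool and replate the cells six hours after transfection, and include untransfected and inactive G85R controls. Check that neither clears at the fusion positions, then leave the host band out of every measurement.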